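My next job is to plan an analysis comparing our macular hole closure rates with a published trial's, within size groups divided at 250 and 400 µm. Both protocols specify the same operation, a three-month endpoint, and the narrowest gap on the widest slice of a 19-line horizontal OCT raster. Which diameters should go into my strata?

These sizes all come from one direction, and a fixed cut underreads any elongated shape lying askew to it. A hole's minimum linear diameter is its waist in the widest meridian, usually an off-horizontal one, so some of our borderline holes will be anatomically larger than their labels.

To distort my comparison, that shortfall would have to differ between the two series. But the trial used the same raster and measuring rule, so its labels mean what ours mean. Shifting only our values would create a mismatch. I will use the unadjusted horizontal diameters, apply both cutoffs as written, and compare closure rates group by group.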